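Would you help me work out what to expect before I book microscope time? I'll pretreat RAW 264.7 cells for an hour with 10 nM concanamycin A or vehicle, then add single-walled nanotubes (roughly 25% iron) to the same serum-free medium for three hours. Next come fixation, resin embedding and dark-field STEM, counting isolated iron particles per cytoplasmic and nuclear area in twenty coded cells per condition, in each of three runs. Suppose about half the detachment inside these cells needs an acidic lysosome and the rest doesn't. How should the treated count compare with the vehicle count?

I'll start with the arithmetic. If vehicle cells free 100 particles per unit area and half of that needs acid, a complete block leaves 50. Concanamycin A inhibits the vacuolar proton pump at low nanomolar concentrations, and here it gets an hour's head start and stays in the medium, so I expect acidification to be largely suppressed throughout.

My first worry is whether treated cells take up fewer nanotubes, which would lower the count regardless of detachment. Pump inhibition does disturb endosomal maturation and receptor recycling, but initial engulfment depends mainly on actin and membrane remodelling, and four hours in total is a short exposure. Uptake would have to halve to turn my 50 into 25. A modest fall, say 10 to 20 percent as a rough allowance, gives 40 to 45 and leaves the prediction much the same. Comparing nanotube bundle area in the same images would reveal any large difference.

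I also wonder about particles already loose in the suspension, since they would add to both counts. If they made up a fifth of the vehicle count, the treated value would be 60 rather than 50. They would have to supply most of the count to hide the effect, and nothing given suggests that they do. I would treat them as a possible upward nudge, which a look at the starting suspension would help to gauge.

So I'd book the time expecting the treated count per area to be about half the vehicle count, with a clear residue from acid-independent detachment. Incomplete inhibition or already loose particles would put it somewhat higher, and slightly reduced uptake somewhat lower. I'd expect the cytoplasm to show the difference most clearly, because nuclear counts will probably be sparser.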